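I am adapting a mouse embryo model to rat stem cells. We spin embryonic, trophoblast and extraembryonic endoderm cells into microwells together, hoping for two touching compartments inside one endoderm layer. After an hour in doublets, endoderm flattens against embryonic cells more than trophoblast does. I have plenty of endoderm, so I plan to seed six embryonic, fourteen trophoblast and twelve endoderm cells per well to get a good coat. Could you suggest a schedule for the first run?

The detail that matters is the flattening in your doublets. It suggests that endoderm binds embryonic cells more strongly than trophoblast does, and both need that same surface. Twelve endoderm cells may wrap the embryonic cluster before trophoblast can attach. A few cannot cover it, so trophoblast gains a foothold and endoderm spreads over both later. Cell number can therefore change the arrangement without any change in adhesion.

1. Confirm the ranking by measuring contact angles after an hour for all three unlike pairs. Larger angles suggest stronger adhesion. Measure many doublets, since individual pairs vary.

2. If endoderm does beat trophoblast for the embryonic cells, lower your starting dose to four or five. This is the most important change.

3. Hold embryonic cells at six and trophoblast at fourteen, and compare three, five, seven and ten endoderm cells per well. Random loading will give a mixture of outcomes at each dose.

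4. Stain all three lineages on day 1. A partial endoderm cap confined to the embryonic cluster is a normal intermediate, whereas a closed shell warns of excess. Mouse cells largely finish sorting within 24 hours, so do not count on longer culture to repair it.

5. Stain again on day 3. Record whether embryonic and trophoblast cells touch directly, and whether endoderm surrounds both or only the embryonic cells. A continuous coat alone is not success. Count split compartments separately, as these are linked to variable cadherin expression.

6. Choose a dose that keeps the contact and covers both compartments by day 3. Titrate again if embryonic cell number or size changes.

These doses come from mouse cells, where the evidence is mainly representative images and other labs' results are mixed. Let your own series show whether the effect holds in rat cells, and expect correct structures to be a minority.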